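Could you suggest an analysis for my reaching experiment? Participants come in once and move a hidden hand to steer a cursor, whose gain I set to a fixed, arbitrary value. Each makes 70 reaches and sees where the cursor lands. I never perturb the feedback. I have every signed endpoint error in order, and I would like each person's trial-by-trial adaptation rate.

Separate out the settled reaches first. Participants initially learn your gain, and those big, one-sided misses would make a whole-session rate reflect acquisition.

For each person, compute a bisquare robust mean of the final ten errors and its 95% confidence interval. Add earlier reaches singly, refitting until all are included, and retain the window with the tightest interval. Plot it to confirm that errors have levelled off near zero.

There, robustly fit e[t+1] − e[t] = b0 + b1·e[t]. Report −b1, its interval and the reaches used, treating it as an index because independent noise gives about one.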